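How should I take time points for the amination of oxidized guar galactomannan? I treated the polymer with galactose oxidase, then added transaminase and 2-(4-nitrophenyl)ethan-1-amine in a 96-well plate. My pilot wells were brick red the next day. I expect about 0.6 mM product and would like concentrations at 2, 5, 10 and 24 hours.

Seal the plate with optically clear adhesive PCR film and shake it film side down, with the liquid touching the glue. Your red product is a precipitate, and it will stick there as a transparent, measurable layer. Left in an upright well or stirred up before reading, it makes an opaque suspension that gives only approximate values. At each of your four times, turn the plate film side up, read at 440 nm without unsealing, and turn it over again. Use that one film all day, because changing it removes the collected color and lowers every later reading.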